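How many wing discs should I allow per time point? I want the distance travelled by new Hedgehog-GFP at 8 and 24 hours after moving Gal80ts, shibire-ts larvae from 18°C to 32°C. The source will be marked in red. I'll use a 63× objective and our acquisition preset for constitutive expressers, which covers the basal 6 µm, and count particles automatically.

Before counting discs, notice that your sampling region is inherited from a steady state. Where a long-accumulated pool settles may say little about where the first molecules go, probably because age or total amount affects the pattern. Your preset would sample a minority of the new particles, and extra discs would only make a possibly unrepresentative distance look precise.

With endocytosis blocked, constitutive Hedgehog builds up on basal membranes, but freshly induced Hedgehog forms apically biased puncta and lacks that buildup. Replace the preset with full-depth stacks, lumen included, at about 0.5 µm steps. Measure each particle's shortest three-dimensional distance to the source, and take a median and 90th percentile for each disc. Pilot about six discs per time point that way, and set the final number from the variation between them.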